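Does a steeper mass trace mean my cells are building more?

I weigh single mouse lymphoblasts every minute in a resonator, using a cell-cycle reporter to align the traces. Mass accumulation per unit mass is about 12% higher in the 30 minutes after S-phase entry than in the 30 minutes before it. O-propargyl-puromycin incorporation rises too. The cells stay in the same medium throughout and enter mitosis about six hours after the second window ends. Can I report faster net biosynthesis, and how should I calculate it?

Yes. Fit the two windows directly and compare their mass-normalised slopes within each cell.

The well-known reason to distrust such a rise applies just after mitotic entry. Animal cells then swell by roughly 10–20%, and accompanying solutes can add enough buoyant mass to mimic faster biosynthesis, even while translation is also rising. A slope from that period needs remeasuring with swelling inhibited, along with a check that the inhibitor spares translation. Your windows end six hours before mitosis, so mitotic swelling cannot contribute and you do not need an inhibitor arm.

The ordinary analysis goes as follows.

1. Fit a straight line to mass against time in each 30-minute window. Divide each slope by that window's mean mass, so that a cell does not appear more active merely because it has grown larger.
2. Divide the early S rate by the late G1 rate for each cell. Pairing removes much of the variation between fast and slow growers.
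3. Inspect the residuals and your calibration for jumps or drift. Apply the same exclusion rules to both windows, and check that shifting the boundary by a few minutes does not change the conclusion.
4. Report the mean ratio with a confidence interval, showing individual cells and independent runs. Successive readings of one cell are not independent replicates.
5. Present the labelling alongside it, normalising early S cells to G1 cells in the same sample. The percentages need not match, since the label reports translation whereas mass reflects all material gained minus all material lost.

If the interval lies above one, you can say that net biosynthesis, as measured by buoyant mass accumulation, is faster in early S phase, with the translation assay as support. Keep the word "net", because material that the cell makes and then secretes does not stay on the scale.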